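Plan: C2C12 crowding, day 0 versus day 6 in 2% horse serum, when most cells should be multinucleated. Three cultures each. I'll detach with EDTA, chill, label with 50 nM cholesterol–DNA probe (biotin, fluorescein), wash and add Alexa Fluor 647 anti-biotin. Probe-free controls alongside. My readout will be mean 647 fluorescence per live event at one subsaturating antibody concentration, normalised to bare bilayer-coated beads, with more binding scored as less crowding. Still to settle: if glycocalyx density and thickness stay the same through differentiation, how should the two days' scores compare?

I start with what the cytometer measures, which is the total bound antibody on each event. That is roughly membrane area multiplied by probe density multiplied by the fraction of probes occupied. Only the last term reports crowding. Dividing by the bead signal rescales both days without correcting the other two, and probe-free controls only establish background.

If the glycocalyx is unchanged, occupancy should be about the same, but a day 6 myotube contains the membrane of several to many myoblasts. It should take up more cholesterol probe and bind more antibody. How large is that effect? Even if I treat the cells as smooth spheres, five times the volume gives roughly three times the area, and elongated myotubes have more. That could easily match or exceed a real crowding effect. Probe depletion or altered membrane composition could change the factor, but I have no reason to expect them to cancel it.

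I also wonder which cells become live events. Large myotubes can resist EDTA, tear, or be lost to strainers and singlet gates, enriching for the small mononucleated reserve cells. If that loss were nearly complete, the difference could shrink or even reverse, but I would then no longer be measuring myotubes.

So, provided myotubes are recovered, I expect day 6 to score higher and falsely appear less crowded, plausibly by severalfold. I would use the fluorescein already on the probe, taking background-subtracted 647 divided by fluorescein for each event and normalising that to the same ratio on beads. I would keep cells cold so that the probe stays on the surface, keep antibody in excess over total probe, and confirm multinucleated events with a DNA stain. If recovery is poor, I would image the same ratio on attached cells. With unchanged crowding, that ratio should be about equal on the two days.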